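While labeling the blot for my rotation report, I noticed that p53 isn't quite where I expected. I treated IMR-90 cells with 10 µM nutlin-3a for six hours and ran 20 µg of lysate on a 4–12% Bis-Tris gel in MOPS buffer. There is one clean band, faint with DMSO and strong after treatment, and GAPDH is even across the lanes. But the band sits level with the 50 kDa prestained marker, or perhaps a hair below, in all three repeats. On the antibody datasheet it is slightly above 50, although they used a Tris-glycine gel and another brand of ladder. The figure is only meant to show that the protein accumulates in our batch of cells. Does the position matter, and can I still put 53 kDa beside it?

The position doesn't matter here, and your blot is fine. A single band near 50 kDa that rises strongly with nutlin in three repeats, with even loading, is just what p53 should look like in IMR-90 cells.

Prestained markers give only approximate sizes because the attached dye alters their migration, and the same ladder runs differently in Bis-Tris with MOPS than in Tris-glycine. Add a change of brand, and a difference of a few kDa from the datasheet is expected. Even the 53 is only an apparent size from gels, as the protein's calculated mass is about 44 kDa.

For the figure, I would do the following:

1. Label the band "p53" and mark the ladder positions where they actually ran. If you want the number there, write "p53 (~53 kDa)" so that it reads as a nominal size.
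2. Check the ladder manufacturer's chart for Bis-Tris with MOPS and use those values, since your 50 kDa marker may be assigned a different size in that system.
3. Crop to keep a marker above and below the band if you can, and save the uncropped image.

The legend could read: "p53 accumulates in IMR-90 cells treated with 10 µM nutlin-3a for 6 hours, compared with DMSO. Lysates (20 µg) were resolved on a 4–12% Bis-Tris gel in MOPS buffer. GAPDH is the loading control. The blot is representative of three experiments."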